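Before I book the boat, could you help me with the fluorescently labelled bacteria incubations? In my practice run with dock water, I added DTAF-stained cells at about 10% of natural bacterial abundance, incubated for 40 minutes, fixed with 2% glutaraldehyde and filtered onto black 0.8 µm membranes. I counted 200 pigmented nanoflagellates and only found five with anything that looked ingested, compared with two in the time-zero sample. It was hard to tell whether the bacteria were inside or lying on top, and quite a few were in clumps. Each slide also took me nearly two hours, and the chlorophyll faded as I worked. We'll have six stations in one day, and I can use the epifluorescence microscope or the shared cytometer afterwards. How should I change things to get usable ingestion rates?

Do one more dock trial before booking, because five versus two is indistinguishable from background. With 10% tracer, a cell eating one bacterium an hour has only about a 6% chance of being labelled in 40 minutes, so low counts are unsurprising.

Raise the tracer to 20 to 30%, briefly sonicate it, pass it through a 3 µm filter and recount it. Sample at 0, 20, 40 and 60 minutes to find the linear period. Fixation can cause egestion, so try an equal volume of ice-cold 4% glutaraldehyde.

At sea, run triplicates at ambient light and temperature, each with a time zero and your chosen endpoint. That gives 36 samples, too many for your current counting, so I would use the cytometer. Gate on chlorophyll and scatter, count green-positive cells among several thousand flagellates, and run slowly to limit coincidence. Flash-freeze fixed aliquots, including some for bacterial counts, and test freezing losses beforehand.

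Cytometry cannot distinguish attached from ingested prey, so subtract time zero and check a subset by microscopy. Use DAPI and antifade, store slides frozen in darkness, and photograph focal stacks for scoring later.

Divide net tracer cells per flagellate by incubation time, then multiply by the ratio of natural to labelled bacteria. If uptake still matches background, try live fluorescent prey, which some flagellates prefer.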